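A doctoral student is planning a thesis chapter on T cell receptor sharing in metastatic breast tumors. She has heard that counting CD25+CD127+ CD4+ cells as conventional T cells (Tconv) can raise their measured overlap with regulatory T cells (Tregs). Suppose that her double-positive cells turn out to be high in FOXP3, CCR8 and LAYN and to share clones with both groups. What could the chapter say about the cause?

**1. Can she explain why pooling raises the overlap?**

Yes. Clones shared between double-positive cells and Tregs are scored as Treg–Tconv clones once the double-positive cells carry the Tconv label. She should calculate each patient's overlap with those cells separate and then pooled into Tconv. A clear change shows dependence on the gate.

**2. Can she write that the cells are Tconv turning into Tregs?**

She can offer that as one possibility. They might instead be established Tregs carrying some CD127, perhaps mixed with activated Tconv. Shared clones give no direction of change, and activated Tconv can transiently express FOXP3. If conversion does occur, the added overlap reflects real common origin, but pooling still hides which cells carry it.

**3. What should she report?**

She should present CD25− Tconv, CD25+CD127− Tregs and double-positive cells separately, comparing FOXP3, CCR8 and CTLA4 staining within each tumor. Two peaks would suggest a mixture. If the double-positive cells match Tregs, she should call them Treg-like, leave lineage and suppression open, and give both overlap values.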